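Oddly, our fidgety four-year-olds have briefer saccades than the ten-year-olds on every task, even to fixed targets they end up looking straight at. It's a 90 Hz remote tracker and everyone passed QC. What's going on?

I'd first suspect that poorer tracking in the younger children is affecting saccade detection. At 90 Hz a saccade spans only three to five samples, so losing one removes 11 ms. Fidgeting adds dropouts that split saccades and noise that raises adaptive velocity thresholds, clipping their starts and ends. Passing QC rules out neither, since even slight loss may matter if it clusters around saccades.

Compare the groups' percentages of invalid samples and plot each child's mean duration against loss. Provided the groups overlap in loss, report the age difference with and without it as a continuous covariate, even though fidgeting comes with being four. A difference that disappears could still be real, but can't be separated from tracking quality.

The other good candidate is that the saccades really are smaller. Young children can reach a target in several steps, or with more head movement, so ending up on it doesn't guarantee equal amplitude.

To separate these, plot duration against measured amplitude for the first saccade to each target, and inspect about 20 raw traces per group. Clean staircases, with both ages on one curve, mean smaller saccades, so compare at matched amplitudes. Briefer saccades at the same amplitude, especially in noisier children, point to detection. Confirm by adding the younger children's noise and gaps to the older children's recordings and seeing whether their durations shrink.

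If they do, reprocess with one common threshold, discard saccades touching gaps and compare recordings of similar precision and loss, since gaps catch long saccades more often. Should too little survive, rely on latency and landing position, and measure duration next time at 250 Hz or more.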